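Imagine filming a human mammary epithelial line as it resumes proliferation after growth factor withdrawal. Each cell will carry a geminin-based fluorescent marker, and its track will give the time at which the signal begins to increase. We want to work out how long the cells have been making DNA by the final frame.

Ordinarily one subtracts onset from the final time, but that measures time since APC/C-Cdh1 stopped destroying the marker. For a population, time with detectable synthesis equals that interval minus any delay before detection. The delay is near zero in cycling cells and, on limited evidence, about an hour in MCF10A after starvation. For other lines it is unknown.

To find yours, end parallel released and cycling movies during S-phase entry with EdU (10 μM, 15 minutes). Fix, stain and plot median EdU against the interval. Unless it rises at zero, report time since APC/C-Cdh1 inactivation.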